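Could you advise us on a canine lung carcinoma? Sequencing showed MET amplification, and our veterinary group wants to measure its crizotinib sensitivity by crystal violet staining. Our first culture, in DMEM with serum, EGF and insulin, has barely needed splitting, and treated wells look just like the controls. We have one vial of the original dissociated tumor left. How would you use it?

Plate most of it directly into medium containing HGF, the MET ligand, and the remainder without. Try 250 ng/mL, a starting dose borrowed from mouse cultures. Amplified cells can need HGF despite your other supplements, and idle cells can look drug-insensitive. Then run vehicle and 500 nM crizotinib for three days, each with and without HGF, staining a baseline plate too. Judge sensitivity only against matched controls that grew. Evidence is slim and differs among labs, so let that comparison establish whether this dog's cells need the ligand.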